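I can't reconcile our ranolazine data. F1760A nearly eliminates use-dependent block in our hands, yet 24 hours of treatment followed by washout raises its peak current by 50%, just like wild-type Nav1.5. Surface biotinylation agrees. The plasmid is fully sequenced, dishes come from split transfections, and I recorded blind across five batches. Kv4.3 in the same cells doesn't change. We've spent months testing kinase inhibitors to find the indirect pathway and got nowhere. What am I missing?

My best bet is that ranolazine still binds F1760A and acts as a pharmacological chaperone, so I'd make Y1767A next. F1760 dominates acute block, but mexiletine's overnight enhancement survives F1760A and is lost with Y1767A. During trafficking, Y1767 may turn toward the fenestration between domains I and IV and contact neutral drug there. Ranolazine is larger and could touch both residues, so it needs its own test. Your controls make the increase convincing, so I'd pause the kinase inhibitors.

In order of likelihood:

1. Enhancement uses different contacts. Test Y1767A beside wild type and F1760A, then the double mutant if needed. Losing enhancement supports binding without proving it, so check baseline expression and gating. Also see whether a blocker that doesn't itself raise surface levels competes away the effect.
2. F1760 contributes, but the pocket retains enough affinity. A saturating dose would hide a potency shift, so compare overnight concentration responses, roughly 1 to 100 µM, in wild type and F1760A. A rightward shift implicates that pocket. Measure tonic block too, since any that remains suggests the drug still binds.
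3. The effect really is indirect. Unchanged Kv4.3 only argues against a general trafficking change. Compare lidocaine and mexiletine, and ranolazine with tetrodotoxin present to test whether reduced sodium entry matters.

While you clone Y1767A, run the concentration responses, using biotinylation so residual block can't distort them. If the results are ambiguous, a thermal shift or binding assay on each construct tests engagement more directly. A brefeldin A chase will also help separate increased delivery from slower removal.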